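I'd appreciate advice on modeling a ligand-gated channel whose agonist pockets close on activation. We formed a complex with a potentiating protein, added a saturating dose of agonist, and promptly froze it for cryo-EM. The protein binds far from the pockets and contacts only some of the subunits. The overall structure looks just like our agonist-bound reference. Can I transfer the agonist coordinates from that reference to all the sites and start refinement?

Copying ligands assumes that closed pockets are full, but a potentiator added first can apparently shut empty ones from a distance. Identify every subunit it touches, even slightly, and treat the pockets whose lids they carry as possibly vacant. Refine without symmetry, contour for strong agonist at an uncontacted site, and inspect the suspect sites at that level, checking that side chains are equally resolved. Build only what you see. Evidence for this effect is limited, so test it with matched agonist-first grids. Density that appears only there supports exclusion.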